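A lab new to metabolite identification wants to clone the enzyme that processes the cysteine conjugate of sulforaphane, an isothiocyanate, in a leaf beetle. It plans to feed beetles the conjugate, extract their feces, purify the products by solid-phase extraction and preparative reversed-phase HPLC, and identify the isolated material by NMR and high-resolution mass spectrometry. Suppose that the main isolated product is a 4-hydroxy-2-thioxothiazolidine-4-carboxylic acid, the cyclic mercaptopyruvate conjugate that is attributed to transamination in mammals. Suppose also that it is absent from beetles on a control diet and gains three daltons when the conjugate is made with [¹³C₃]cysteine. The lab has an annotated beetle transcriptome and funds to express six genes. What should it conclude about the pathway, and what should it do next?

My first inclination is to pick six aminotransferases. Transamination would give the keto acid, whose carbonyl is attacked by the dithiocarbamate nitrogen to close this ring. The diet control ties the product to feeding, and the three extra daltons show that the cysteine carbons are retained. These conjugates can dissociate, but wholesale exchange with the beetle's own thiols would have lost that label.

Yet the enzyme assignment depends on how the cysteine nitrogen left, and a carbon label says nothing about that. An amino acid oxidase or dehydrogenase would make an imine, which could hydrolyse to the same keto acid. The neighbouring nitrogen could also trap that imine first, closing the same ring with an amino group at position 4 in place of the hydroxyl.

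Would that compound survive isolation? Extraction, preparative HPLC and drying mean hours in water, commonly with acid. A carbon bearing two nitrogens could lose ammonia under those conditions and take up water, giving exactly the hydroxy compound. NMR and accurate mass would then correctly identify something made during purification. It would still be absent from controls and still gain three daltons. I can't say this happened, but the evidence doesn't exclude it, and it could put all six genes in the wrong family.

The routes differ in a testable way. An aminotransferase passes the nitrogen to its cofactor, whereas oxidation followed by direct ring closure keeps it in the product. The amino compound would be about 0.984 daltons lighter than the isolated one.

I would conclude only that the conjugate's cysteine skeleton is probably oxidised at its alpha carbon, and I am confident that transamination is unproven. Before cloning, the lab should feed conjugate labelled with nitrogen-15 in its cysteine and examine fresh feces immediately by LC-MS under cold, near-neutral conditions, alongside an aliquot taken through the original purification. A labelled amino compound that gives way to the hydroxy form would direct the six genes towards oxidases and dehydrogenases. If only the hydroxy form appears, both routes remain open, and the six should be divided between those enzymes and aminotransferases.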